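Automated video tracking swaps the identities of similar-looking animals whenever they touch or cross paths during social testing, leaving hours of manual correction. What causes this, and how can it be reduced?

Most trackers link animals between frames by position. When two touch, their outlines merge or become hidden, so the tracker has to guess who is who as they separate, and one wrong guess carries forward. The most reliable fix is to make them look different.

1. Mark every animal where the camera can see it, using fur dye, tail bands or tags. Check that the marks show under your test lighting, since many dyes vanish in infrared, and allow a day or more for habituation.
2. Improve the footage. Film from overhead with diffuse light and a contrasting floor, at 30 to 60 frames per second with exposures of about 2 ms.
3. Use software that learns appearance. SLEAP and multi-animal DeepLabCut can learn marked identities, starting from a few hundred labeled frames rich in contacts. For unmarked animals or existing videos, try idtracker.ai.
4. Fix the number of animals in the settings, and flag close approaches and sudden jumps so you only review those moments.

Pilot this on a five-minute clip and inspect each swap. Missing or merged detections call for better images or more training labels, while clean detections with exchanged identities call for clearer marks. If swaps persist in long group recordings, add RFID readers to reset identities automatically.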